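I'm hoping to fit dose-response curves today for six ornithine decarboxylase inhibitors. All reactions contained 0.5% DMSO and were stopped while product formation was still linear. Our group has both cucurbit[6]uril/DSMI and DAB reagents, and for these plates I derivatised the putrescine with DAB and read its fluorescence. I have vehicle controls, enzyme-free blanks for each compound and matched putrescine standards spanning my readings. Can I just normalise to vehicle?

Your fluorescence comes from a product that DAB forms with putrescine, so it rises with enzyme activity. A 0.5% vehicle causes trouble when detection relies on cucurbit[6]uril holding DSMI, because DMSO takes the dye's place. Your readout involves no such host, so go ahead. Subtract the blanks, convert to putrescine using your standards, which already account for the solvent, and calculate percentage activity as 100 × treated/vehicle. Fit those values against log concentration to obtain each IC50. You have no need to lower the DMSO or repeat the plates.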